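An effect that arrives quickly and is then cleared away will look small to anyone who measures late.

Take manganese tracing in MRI. After a minute injection into mouse cortex, even far-off brainstem targets can light up within hours. By the following day they have dimmed, probably because the source runs down while clearance continues. A lone late scan underrates them.

Or take small fibrin clots sent into the artery feeding a rat's brain. They do plug vessels, but can be gone within 24 hours, by an undetermined route. In both examples, the final reading reflects removal as much as arrival.

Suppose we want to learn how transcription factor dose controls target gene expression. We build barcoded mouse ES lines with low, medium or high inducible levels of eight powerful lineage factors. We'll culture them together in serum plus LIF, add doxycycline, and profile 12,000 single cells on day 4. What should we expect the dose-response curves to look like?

Those four unwatched days give removal time to work. Induction is our injection, and strongly responding cells are our tracer. They are removed by dying or being outgrown, in a medium that suits their undifferentiated neighbours. Expect the most effective combinations of factor and dose to be sparsely represented. If their survivors are mainly cells that expressed the factor poorly, the curves could also flatten or bend downward, and we might report a saturation that isn't there.

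Unlike an injected tracer, our signal needs time to form, but it needs less than you might think. Potent factors remake the ES cell transcriptome within 12–24 hours in this medium. Slower division and death follow, and by three days strong hits are already being selectively lost. Move the main harvest to about 24 hours. Confirm that choice by inducing a few high and low lines separately, measuring markers, counts and death at 12, 24, 48 and 72 hours, and print the cell count beside every point on the curves.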